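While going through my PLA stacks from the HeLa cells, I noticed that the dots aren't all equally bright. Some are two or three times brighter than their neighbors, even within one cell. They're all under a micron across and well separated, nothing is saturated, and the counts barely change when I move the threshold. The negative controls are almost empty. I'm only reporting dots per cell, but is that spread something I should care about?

No, a two- to threefold spread is normal for PLA, and dots per cell is the right thing to report.

Each dot is a rolling-circle product grown from a single ligated DNA circle. Those products vary in length, in how tightly they collapse and in how many detection oligos they bind, and their position relative to your z-planes adds a little more variation. A brighter dot therefore doesn't imply more molecules or a stronger interaction, so count each one once and don't weight by intensity.

The things that would undermine a count are merged dots, saturation, sensitivity to the threshold and dirty negative controls, and you've already checked all four. Keep acquisition and detection settings the same across conditions, and count in 3D or on maximum projections consistently, so that a dot spanning several slices is only scored once. I'd only revisit this if a future condition gives so many dots that they start touching, in which case diluting the primaries for all conditions will bring you back into a countable range.

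Save the threshold comparison you've just done, since it makes a handy supplementary panel if a reviewer asks, and carry on with your analysis.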